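An outcome can outlast the loss of one cause if another also produces it. Today's reading concerned adjuvants that suppress cultured T cells through both nitric oxide and prostaglandin E2. Inhibit nitric oxide production alone and the cells barely recover. Counting divisions can't say which brake is on, so each pathway needs its own block.

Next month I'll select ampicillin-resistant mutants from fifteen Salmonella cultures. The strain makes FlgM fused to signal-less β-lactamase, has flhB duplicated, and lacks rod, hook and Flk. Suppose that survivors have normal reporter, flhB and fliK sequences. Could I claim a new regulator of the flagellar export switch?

I'm also closing one path and watching only the end result, which any remaining path can deliver. The duplication is my nitric oxide inhibitor, and any other way into the periplasm is my prostaglandin. I could end up crediting familiar machinery's work to an imaginary regulator.

Two classes need excluding. Mutations in secY, the prl alleles, can account for about half the survivors by letting Sec carry the unchanged reporter. Partly defective flagellar pores can explain others, allowing FliK to throw the switch with no rod or hook to measure. Before claiming anything, I'll delete fliP from each isolate and sequence secY in those still resistant. For those that turn sensitive, I'll return to the original stocks and sequence fliQ, fliP and fliR.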